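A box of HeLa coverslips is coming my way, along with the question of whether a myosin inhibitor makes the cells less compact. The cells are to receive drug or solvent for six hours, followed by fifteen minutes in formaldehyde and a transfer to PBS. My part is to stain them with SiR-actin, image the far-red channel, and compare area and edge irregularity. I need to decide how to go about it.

An actin outline arises when dye binds the filaments under the membrane, so it shows whatever shape the cell has taken by the time I image it. That becomes a problem when the dye can influence the shape. Living HeLa cells bleb and form bright actin aggregates in SiR-actin, even at low doses and especially with verapamil. For a live film, I would use SiR-XActin.

These cells, though, go through formaldehyde before I ever see them. They spend their six hours of treatment without any probe, and their shapes are set before the stain arrives. However SiR-actin disturbs a living cell, it cannot make a fixed one contract or bleb. In fixed cells it stains without accumulations, so an irregular edge will be one the cell already had.

Switching would only cost me signal, since SiR-XActin is dimmer in fixed cells at 500 nM and washes out quickly. I will stain the whole box with SiR-actin as usual, image both groups with the same settings, and compare their areas and edges.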